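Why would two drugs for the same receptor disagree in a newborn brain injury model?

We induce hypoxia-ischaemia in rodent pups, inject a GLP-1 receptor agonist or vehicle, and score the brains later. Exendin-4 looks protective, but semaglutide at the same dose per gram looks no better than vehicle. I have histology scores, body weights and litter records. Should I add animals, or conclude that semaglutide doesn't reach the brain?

Best answer: Check blood glucose first. In injured mouse pups, semaglutide can cause rapid hypoglycaemia lasting a day or more, and deaths, at a dose where exendin-4 does not. Low glucose worsens brain injury and may cancel the benefit. Adding animals won't remove that bias.

Sample injured pups in every arm before dosing and at 30 minutes, 2 hours and 24 hours, since healthy pups may respond differently. Count deaths by arm, and show survivors separately if dead pups received the worst score.

If glucose drops, give it orally, starting at 2 mg/g, and confirm correction. Titrate single semaglutide injections across roughly 0.1–0.5 µg/g, seeking protection with normal glucose and no extra deaths. Then compare vehicle, your original dose and a lower dose, each with and without glucose. Protection at the original dose plus glucose, relative to vehicle plus glucose, supports masking.

You need that comparison because the explanation is probable but unproven, and rests on one mouse strain. If glucose stays normal, turn to exposure, timing and power.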